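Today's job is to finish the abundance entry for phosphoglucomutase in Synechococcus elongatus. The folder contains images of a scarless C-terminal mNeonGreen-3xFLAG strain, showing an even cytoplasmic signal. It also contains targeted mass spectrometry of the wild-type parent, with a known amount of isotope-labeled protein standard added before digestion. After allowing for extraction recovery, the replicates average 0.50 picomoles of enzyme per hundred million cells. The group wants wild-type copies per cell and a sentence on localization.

Seeing that construct makes me ask where the quantity came from. If I were counting fluorescent fusions to infer the wild-type level, I would expect the tagged cells to hold roughly half the normal amount. I would then double the count as a loosely supported first estimate, or compare the two strains directly to get the real ratio.

But the lysates in this folder came from the wild-type parent. The enzyme that was quantified never carried a tag, so there is no loss from tagging to undo. The fusion strain contributes only the pictures, and applying a factor of two would simply overstate the result.

The ordinary conversion is all I need. Multiplying 0.50 picomoles by Avogadro's number gives about 3.0 × 10^11 molecules. Dividing by 10^8 cells gives about 3,000 copies per cell. I will report that, with uncertainty from the replicates, the standard, the recovery and the cell count. In a separate sentence, I will say that the fluorescent fusion appears evenly distributed through the cytoplasm.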